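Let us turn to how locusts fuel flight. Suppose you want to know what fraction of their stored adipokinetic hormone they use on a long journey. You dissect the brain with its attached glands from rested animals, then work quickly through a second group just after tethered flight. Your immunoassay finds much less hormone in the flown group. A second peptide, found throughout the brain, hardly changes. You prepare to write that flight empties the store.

Before you do, ask where the hormone was. It is stored in the glandular lobes of the corpora cardiaca, tiny structures behind the brain. Leave those behind in your hurry and you lose nearly all the target while keeping nearly all the reference. Because you hurried with just one group, the error looks like selective release. A recovery control has to occupy the same place as the target.

So begin by mapping both peptides with double immunolabeling. Inspect every preparation for complete lobes before extraction, exclude on anatomy alone, and report exclusions for each group. Next, deliberately trim the lobes from some rested preparations. If that reproduces the apparent flight effect, your unscored samples cannot demonstrate depletion.

Now calculate 1 − (flown content / rested content) from intact preparations, staining a few others to see whether the lobes are present but emptied. Test release directly in timed hemolymph samples. If you cannot verify completeness, state what you recovered, explain that tissue loss could account for it, and leave the percentage out.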